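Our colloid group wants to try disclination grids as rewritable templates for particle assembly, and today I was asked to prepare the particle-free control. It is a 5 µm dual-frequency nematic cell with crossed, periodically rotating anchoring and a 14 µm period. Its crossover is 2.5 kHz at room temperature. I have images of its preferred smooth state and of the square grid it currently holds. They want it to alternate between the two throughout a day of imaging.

Erasure is the part I must get right, because leftover grid would contaminate every supposedly blank frame. Simply applying a low frequency is unreliable. It lifts the director through most of the gap, but the network can retain enough structure to grow back once the field is gone, even after a stronger pulse.

I will begin by rechecking the crossover with the lamp on, since it climbs with temperature. If it is still near 2.5 kHz, I will set about 8 Vrms at 7.5 kHz and glide down to 1 kHz without changing amplitude. Half a minute is my first guess. The important stretch is around crossover, where vigorous director fluctuations should tear up the lines. If some persist, I will lengthen the ramp or add a little voltage, which this fairly thick cell may need. Doubling the voltage roughly quadruples the heating, so small increments make sense.

Next I will stay at 1 kHz until the sample is largely upright with no visible lines. Only then will I cut the drive and let it relax.

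My verdict comes from that unpowered state. Crossed polarizers can conceal lines, so I will also look without them. I can tolerate an occasional domain boundary, whereas a surviving block of squares sends me back to adjust the ramp. Any line forced by a defect in the surface pattern will remain whatever I do.

To rewrite, I will apply low frequency and jump immediately to well above crossover, at roughly 14 to 20 Vrms. Going straight to high frequency from the smooth state would give a diagonal network instead.

This approach has only qualitative support, and I cannot assume it carries over once particles are present. I will log repeated cycles in the control and ask for the same check on loaded cells.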